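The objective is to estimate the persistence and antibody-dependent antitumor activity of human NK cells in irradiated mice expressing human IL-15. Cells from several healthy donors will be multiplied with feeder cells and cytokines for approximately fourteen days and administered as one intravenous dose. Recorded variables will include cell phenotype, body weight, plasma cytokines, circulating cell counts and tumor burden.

Eligible batches will have undergone cytokine withdrawal for the two to four days preceding transfer. The default is a wash followed by two days at one million cells per mL in RPMI containing 10% serum, with no cytokines at any feed. Maintaining stimulation to preserve potency risks early, occasionally severe weight loss, which harms animals and creates donor-dependent dropout. A wash at harvest alone does not reverse the activation thought to be responsible.

The first analysis will compare each batch before and after withdrawal. Acceptance requires a drop in CD69 with preserved viability, CD16, NKp46 and NKG2D.

The second will assess an irradiated pilot group per donor, because experience with withdrawal is narrow. Daily weight change will be calculated as 100 × (current weight − preinjection weight) / preinjection weight. Days one and two will be examined by donor, since pooling could hide a severe reaction. Weight loss or appreciable plasma human IFN-γ will prompt a four-day withdrawal or a different donor.

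No loss of function is expected. We will check this using human CD45⁺CD56⁺ counts at week three and tumor burden in untreated, cell-only, antibody-only and combined arms.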